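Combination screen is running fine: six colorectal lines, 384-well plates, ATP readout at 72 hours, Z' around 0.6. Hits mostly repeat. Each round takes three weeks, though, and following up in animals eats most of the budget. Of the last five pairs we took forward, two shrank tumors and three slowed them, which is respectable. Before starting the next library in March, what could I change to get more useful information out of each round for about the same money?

I'd add a direct measure of cell death. ATP at 72 hours blurs killing and arrest, and that distinction may be what separates your shrinking tumors from the slowed ones.

1. Test the idea before March on the five pairs you already took into animals. Add a dye such as CellTox Green and read it before ATP in the same wells, with a lysed control. If the two that shrank tumors kill more, use it across the library, though five pairs can only be suggestive. If those two only arrest, plastic may be hiding the killing. That varies by system, so compare all five in Matrigel and on plastic, and score death for your top hits in 3D if it tracks the tumors better.
2. Read one extra plate per line at dosing. This lets you calculate growth rate corrected (GR) values, which reveal net cell loss and stop fast growers from looking artificially sensitive.
3. Put the top 10 to 20 pairs through a washout, treating for 72 hours and allowing 10 to 14 days for regrowth. Favor those that stay down, ideally in spheroids too.
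4. Rank on depth of killing at exposures achievable in mice, alongside synergy, because a highly synergistic pair can still leave most cells alive.

Keep the six lines and the current format for the primary screen. Dropping one marginal animal study should go a long way toward covering the additions. If dye across the whole library is too expensive, use the day zero plate for everything and reserve the dye for hits.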